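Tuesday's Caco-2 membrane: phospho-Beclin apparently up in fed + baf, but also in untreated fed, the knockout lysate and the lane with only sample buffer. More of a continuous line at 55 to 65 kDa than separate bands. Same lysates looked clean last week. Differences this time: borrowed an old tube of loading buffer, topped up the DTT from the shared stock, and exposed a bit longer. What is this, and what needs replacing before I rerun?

This is almost certainly keratin contamination, most likely from the borrowed loading buffer or the shared DTT. Skin keratins run at about 55 to 65 kDa, right over Beclin, and many polyclonal antibodies recognize them. Signal in the buffer-only lane means it isn't coming from your cells, and the longer exposure just made it more visible. Don't quantify this membrane.

For the rerun:

1. Replace both the loading buffer and the DTT, using clean stocks, fresh tubes and gloves. Freeze them in single-use aliquots.
2. Go back to lysate that never touched either reagent. Anything already mixed with them is contaminated, so prepare new lysate if that is all you have.
3. Rinse the tank, plates and combs, and make fresh running buffer, since a continuous line can also come from contamination there.
4. Include the knockout and a fresh buffer-only lane, and use last week's exposure as well as a longer one.

To identify the source, run old buffer with fresh DTT, and fresh buffer with shared DTT, leaving gaps between lanes. Warn the others if either lights up.

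If the line persists with fresh reagents, even across unloaded lanes, replace the gel solutions or try a precast gel. The antibody needn't be replaced, as it worked last week. Judge the fed + baf signal only once the blank and knockout are clean.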